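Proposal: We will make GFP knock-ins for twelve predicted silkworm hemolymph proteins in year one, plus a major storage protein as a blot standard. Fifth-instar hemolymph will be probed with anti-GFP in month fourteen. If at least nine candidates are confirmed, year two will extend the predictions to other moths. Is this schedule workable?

Review: The schedule hinges on a pass mark set before anyone knows what a perfect entry would score. When an assay overlooks true cases, such a mark may be unreachable.

In Drosophila, this kind of blot can miss at least half of circulating proteins, probably in part because tags disrupt export or are removed. Silkworms may differ, but a storage protein band won't tell you. At similar sensitivity, twelve correct predictions would give six bands or fewer, and you would cancel year two needlessly.

Add at least five established hemolymph proteins to the first year's knock-ins, since month fourteen is too late to start breeding them. Match the candidates' tagging and their spread of size, abundance and processing. Expression data are no substitute, as transcript levels may not identify the misses. Score all lines alike, count blank controls, and rewrite the milestone as a candidate detection rate comparable to the panel's, with confidence intervals reported.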